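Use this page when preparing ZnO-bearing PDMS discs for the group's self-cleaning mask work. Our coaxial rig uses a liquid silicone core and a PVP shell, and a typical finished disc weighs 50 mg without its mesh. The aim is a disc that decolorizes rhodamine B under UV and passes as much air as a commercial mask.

1. Keep ZnO out of the spinning solutions. In the shell, it can turn flawless-looking fibers into a nearly sealed sheet after washing, even though most of it rinses away.
2. Collect on 100 °C mesh and cure for 24 hours at 100 °C to lock in the network. Include several controls, because perhaps half of plain discs will miss the airflow target.
3. Wash in ethanol three times to uncover the silicone.
4. Cover each supported disc with 20 mL of 0.1–0.35 mg/mL ZnO in isopropanol. This provides 2–7 mg, or 4–14% of its mass. Much more encourages aggregation.
5. Apply 365 nm light at 5 mW/cm² for two hours to anchor the particles, then rinse and dry.
6. Look for merged fibers and aim for 80–180 L/(m²·s) at 100 Pa. Do this first, because blocked discs also decolorize dye.
7. Adopt the lowest loading that sufficiently outperforms a UV-treated plain disc. Light loadings may do nothing, while heavier ones can make airflow less consistent.
8. Test particle capture independently, because the alcohol removes static charge.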